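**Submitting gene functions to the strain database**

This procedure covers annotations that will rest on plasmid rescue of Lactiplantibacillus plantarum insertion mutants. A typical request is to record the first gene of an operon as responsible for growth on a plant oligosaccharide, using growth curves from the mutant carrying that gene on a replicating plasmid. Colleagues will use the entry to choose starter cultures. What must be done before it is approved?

1. Check the operon map. Ordinary rescue suffices for a gene transcribed alone or last, or a mutant with normal downstream RNA and protein, because nothing downstream was lost.
2. Otherwise, immunoblot downstream proteins in the complemented strain. This is the essential step, because supplying one gene can bring back another's protein and lead to a wrong annotation. It happens with Cel48F in one Clostridium cellulolyticum cipC system, and our strains must be checked individually.
3. Use the growth-assay cultures, with equal loads of wild type, mutant and empty vector, and include supernatants for secreted enzymes. Growth controls alone cannot separate the proteins' contributions.
4. Never waive the blot because clones agree. In working experience, all independent transformants can share the effect.
5. Approve the entry if growth recovers and blots able to detect small amounts show that all relevant downstream proteins remain absent.
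6. If any returns, hold the entry, since that protein could be contributing. Approve a role for the gene once there is independent support, such as normal growth with an equally polar allele that preserves its function.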